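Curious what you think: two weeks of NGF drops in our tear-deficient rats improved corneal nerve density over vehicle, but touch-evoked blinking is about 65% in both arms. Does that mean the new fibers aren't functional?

No, my bet is that the blink score can't distinguish your groups. Nerve density and sensitivity often diverge, so you've shown structural improvement and left function open. I'd consider these explanations, in order:

1. There may be no touch deficit to rescue. Surviving fibers in dry eyes can become sensitized, so vehicle rats may blink normally with fewer nerves. Check your sham or preoperative scores first. If they're also near 65% or lower, this score showed no loss for NGF to reverse.

2. The score may pool two kinds of blink. Early after gland excision, while nerves are depleted, rats can blink less during pressure but often as the filament lifts. If your vehicle eyes are still in that phase, counting both could hide a deficit and its rescue. Score pressure and release blinks separately, and compare the arms on pressure blinks.

3. One filament strength can miss a threshold shift. Try four or five Cochet-Bonnet lengths between 60 and 20 mm, with five touches each, at least 30 seconds apart. Score masked video and include near-touch controls, since spontaneous blinks can inflate both arms.

4. The extra fibers may sense something else. NGF acts largely on TrkA-positive fibers, many of them polymodal nociceptors that a light touch tests poorly. Count wipes after hypertonic saline or dilute capsaicin, and costain spare corneas for CGRP.

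5. The fibers may not have reached their targets. Subbasal density can recover before the superficial terminals do, and the periphery before the center. Recount terminals in your existing stacks at the spot you touch. If they're still sparse, extend follow-up to four to six weeks.

I'd start with the baseline scores, any videos and the images, which need no new animals, then run the filament series with a sham group. Test before the day's dose and again after several days of washout, because NGF itself sensitizes nociceptors and can mimic recovery. Add fluorescein staining too, as the nerves may benefit the epithelium without changing blinking.

If the arms still look identical, ciliary nerve recordings during mechanical, cold and chemical stimulation are the most direct test of function.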